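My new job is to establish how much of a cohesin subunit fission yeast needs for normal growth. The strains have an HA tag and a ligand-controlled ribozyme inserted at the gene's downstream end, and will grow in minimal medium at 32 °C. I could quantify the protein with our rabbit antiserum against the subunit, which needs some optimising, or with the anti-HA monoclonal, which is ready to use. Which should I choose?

The monoclonal would save time, but it can see only the modified version of what I'm studying. With a detector like that, I'm forced to call the modified starting point 100%. If construction has moved that point, the move disappears from my data.

In this case I'd be trusting that a gene with a new tail and a ribozyme makes its accustomed amount of protein. I know that a similar insertion in Plasmodium, HA-glmS, can lift expression roughly 2.5-fold before any ligand is added. No one has established why, and I can't assume the same size or even direction in yeast. Still, if it happened here, a band reduced to a quarter would represent about 63% of wild type. I'd announce that cells grow on a quarter of their subunit while they actually had well over half.

I'll optimise the antiserum, then, because it lets me test whether the insertion itself changes expression. That means putting the unmodified parent on the same blot. I'll grow the parent and independent tagged isolates with and without ligand, harvest at the same density in three biological replicates, and record growth for all of them. After correcting for loading, I'll calculate B, untreated tagged over untreated parent, and r, treated tagged over untreated tagged. The monoclonal can provide a second estimate of r, which should agree. I'll report both ratios and their product with uncertainty, and plot growth against B × r.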